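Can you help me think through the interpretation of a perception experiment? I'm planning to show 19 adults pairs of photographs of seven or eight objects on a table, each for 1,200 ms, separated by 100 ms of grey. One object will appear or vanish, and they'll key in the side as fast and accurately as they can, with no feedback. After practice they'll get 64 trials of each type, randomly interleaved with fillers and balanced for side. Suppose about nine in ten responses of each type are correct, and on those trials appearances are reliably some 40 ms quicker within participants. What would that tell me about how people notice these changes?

My first thought is that people might simply answer less carefully when something appears. But the trials are interleaved, so they can't set their caution beforehand, and buying 40 ms that way should cost accuracy. With about nine in ten correct for both types, a trade-off is an unlikely explanation.

Then I wonder what the grey does besides separating the pictures. It makes the whole scene flash, swamping the local flicker that would give the change away, and it forces some reliance on memory. That applies to both types. A new object remains visible while a vanished one must be remembered, but I see that as a possible mechanism for the advantage.

The photographs could also carry shadows or exposed background that make some changes conspicuous. Those would have to favour appearances systematically, which I have no reason to expect, and using each pair in both orders would settle it. Balancing sides already handles hand and key differences.

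I'd conclude that people locate appearing objects about 40 ms faster than vanishing ones in these scenes, at comparable accuracy, even across a brief interruption. That fits an attentional priority for new objects, though it doesn't establish whether attention, memory comparison or decision produces the saving.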